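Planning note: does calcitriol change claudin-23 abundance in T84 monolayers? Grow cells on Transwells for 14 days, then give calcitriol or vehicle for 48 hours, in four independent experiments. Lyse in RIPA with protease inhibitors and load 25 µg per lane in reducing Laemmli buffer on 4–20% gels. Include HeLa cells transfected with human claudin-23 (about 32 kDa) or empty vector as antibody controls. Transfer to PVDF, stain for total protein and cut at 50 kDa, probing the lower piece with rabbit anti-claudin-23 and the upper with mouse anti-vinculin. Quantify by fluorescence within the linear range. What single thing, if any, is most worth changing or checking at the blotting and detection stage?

We want the signal near 32 kDa to stand for the amount of claudin-23 in the lysate, so let's see what could separate the two. Loading and saturation are covered by the total protein stain and linear fluorescence, and the stain would also reveal whether vinculin responds to calcitriol. Cross-reaction with another claudin matters because calcitriol can regulate claudin-2, but most claudins run around 20 to 25 kDa. Our gradient gel should resolve those, with the transfected HeLa lane marking the correct position.

The cut looks safe too, with the monomer well below 50 kDa and vinculin near 120 kDa. But that requires claudin-23 to run entirely as a monomer. Claudins are four-pass membrane proteins that assemble into strands, and some persist as oligomers in SDS or aggregate on heating. Reducing agent does not necessarily break those hydrophobic contacts. A claudin-23 dimer would run near 64 kDa, on the piece that never sees the claudin antibody.

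Now suppose calcitriol promotes junction assembly and moves more of the protein into SDS-resistant forms. We would see the monomer fall and report lower abundance even though the total was unchanged, or we might miss a real increase. Four experiments would reproduce the same error. The HeLa control would not warn us, because it could show a convincing monomer while its own oligomers went undetected on the upper piece.

We don't know that claudin-23 behaves this way in T84 lysates, so this is a possibility inferred from its family. However, cutting gains us very little, since rabbit and mouse primaries can already be distinguished in two fluorescence channels.

The one change worth making is to leave the membrane whole and probe both targets together with spectrally distinct secondaries. The risk from hidden oligomers is modest, but this exposes it at almost no cost. If the claudin-23 signal is confined to the monomer, we quantify as planned, and if specific higher bands appear, we cannot read the monomer alone as abundance.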